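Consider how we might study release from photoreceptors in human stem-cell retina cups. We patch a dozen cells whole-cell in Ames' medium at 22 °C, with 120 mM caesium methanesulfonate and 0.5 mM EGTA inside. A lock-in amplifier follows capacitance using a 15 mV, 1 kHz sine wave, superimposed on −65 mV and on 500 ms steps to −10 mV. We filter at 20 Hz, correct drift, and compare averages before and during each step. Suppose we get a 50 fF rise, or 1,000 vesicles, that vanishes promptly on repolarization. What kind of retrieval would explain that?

A fused vesicle adds membrane, which draws extra sinusoidal current through the pipette. The lock-in assigns part of that current to capacitance, and dividing by 50 aF per vesicle gives the count. This chain assumes that nothing else changes the current at that phase, yet the comparison is between −65 mV and −10 mV, while channels are active.

At −10 mV, calcium channels open, and calcium-activated chloride and residual potassium conductances may follow. Caesium does not remove all of these. At 1 kHz, 50 fF corresponds to only about 0.3 nS of admittance. Conductance changes of a nanosiemens or more are plausible, and series resistance, phase error and channel gating during each sine cycle can put enough of that into the capacitance channel to explain the whole signal. Moving voltage sensors also add real, voltage-dependent capacitance without adding membrane. Both effects would repeat across a dozen cells and survive filtering and drift correction.

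The return to −65 mV helps separate these sources. Channels close and gating capacitance disappears promptly, whereas fused membrane stays until retrieved, usually over hundreds of milliseconds to many seconds. Photoreceptors can retrieve membrane quickly, but removing 1,000 vesicles' worth almost within the filter's response time, at 22 °C and with nothing left over, is much less likely than an electrical signal that follows voltage.

No retrieval mechanism needs to be invoked. The rise is most likely a conductance or gating artefact and should not be reported as 1,000 vesicles or as evidence of kiss-and-run or ultrafast endocytosis. Release should be measured at −65 mV before and after the pulse, once tail currents have settled, with the conductance and series resistance traces checked for parallel changes. A persisting increment that is lost with calcium channel block and with disruption of the fusion machinery would support exocytosis. Cadmium alone would be ambiguous because it also removes the suspect currents.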